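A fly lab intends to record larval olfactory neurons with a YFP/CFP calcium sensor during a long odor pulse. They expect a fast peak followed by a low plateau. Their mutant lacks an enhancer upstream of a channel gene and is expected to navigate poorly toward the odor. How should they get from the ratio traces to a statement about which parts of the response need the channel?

A quick analysis could declare any surviving plateau channel-independent when the neuron still has some channel. To see why, follow the data from gene to trace.

First, the allele sets how much function remains. Equating an enhancer deletion with zero is an assumption, and poor navigation does not establish it. In C. elegans AFD neurons, two tax-2 alleles both impair CO2 avoidance, yet a late rise grows in the promoter mutant and disappears from null recordings, probably because the former retains some function. That is a reason to check in flies, by imaging a true null too.

Second, a trace contains successive phases, and one average mixes them. Calculate (Rf − R0)/R0 separately for peak and plateau, where R0 is the baseline ratio and Rf is the ratio in that phase's window.

Third, fewer photons make a noisier ratio, so a dim sensor could conceal a low plateau. If the null is faint, record wild type dimmed to the same signal at the same exposure.

Judge requirement from the null, and count a phase as lost only when that control still displays it.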